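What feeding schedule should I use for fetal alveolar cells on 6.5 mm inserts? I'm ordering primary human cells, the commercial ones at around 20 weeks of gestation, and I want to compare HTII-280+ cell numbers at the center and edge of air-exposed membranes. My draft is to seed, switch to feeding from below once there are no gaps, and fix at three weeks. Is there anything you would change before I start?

Leave medium in both chambers for 7–14 days after seeding, however early the gaps disappear. The sheet closes around day 3, but its type II cells accumulate afterwards, and they become more numerous submerged than in air. Your draft would probably give you fewer to count at both positions.

Under medium, expect them to reach about a tenth of the cells. They peak near day 14 and decline after that, so don't stretch the wait.

Seed 50,000–60,000 cells/cm² on growth factor-reduced Matrigel. From start to finish, feed with alveolar epithelial cell medium plus CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. If you omit the supplements, submerged cells turn spindle-shaped in about five days.

Follow the submerged phase with 7–14 days of feeding from below only. Cultures lifted on day 14 keep their HTII-280+ population, while their junctions look better developed and their cellular phosphatidylcholine increases. You can even keep your three-week endpoint: lift on day 14, fix on day 21, and count per area and per total nuclei.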